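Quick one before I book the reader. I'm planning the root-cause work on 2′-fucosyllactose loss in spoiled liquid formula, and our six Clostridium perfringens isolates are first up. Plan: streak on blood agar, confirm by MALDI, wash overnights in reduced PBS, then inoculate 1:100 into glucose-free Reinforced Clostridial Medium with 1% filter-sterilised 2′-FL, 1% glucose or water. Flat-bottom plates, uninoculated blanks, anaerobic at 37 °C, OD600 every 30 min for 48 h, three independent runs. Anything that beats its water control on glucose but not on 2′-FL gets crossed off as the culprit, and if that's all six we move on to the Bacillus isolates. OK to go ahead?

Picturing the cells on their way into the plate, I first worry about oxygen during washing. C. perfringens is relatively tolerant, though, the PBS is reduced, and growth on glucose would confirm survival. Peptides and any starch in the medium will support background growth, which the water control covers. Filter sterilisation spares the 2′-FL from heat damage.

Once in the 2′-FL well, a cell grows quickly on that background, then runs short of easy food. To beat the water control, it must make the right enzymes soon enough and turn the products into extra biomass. Would a cell that does this in formula necessarily do it in Reinforced Clostridial Medium? Using 2′-FL takes a fucosidase to free the lactose, and bacteria often adjust such scavenging enzymes to the other nutrients around them. A broth of peptones, extracts and starch is a very different setting from formula, so a capable isolate might leave the sugar alone in your wells yet consume it in the product. Glucose needs no fucosidase, so that control would still pass, and three runs in the same broth would simply repeat the error. Because all six isolates are one species, they could fail together and send you after Bacillus for nothing. I cannot say that they will, but a negative in one medium is too weak to clear them.

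Book the reader, but make two changes. First, also incubate each isolate anaerobically in sterile formula, beside uninoculated formula. Second, measure 2′-FL by chromatography in both media at the start and at 48 hours, even where the curves match water. Cross off an isolate only if it grows and leaves the 2′-FL intact in both.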